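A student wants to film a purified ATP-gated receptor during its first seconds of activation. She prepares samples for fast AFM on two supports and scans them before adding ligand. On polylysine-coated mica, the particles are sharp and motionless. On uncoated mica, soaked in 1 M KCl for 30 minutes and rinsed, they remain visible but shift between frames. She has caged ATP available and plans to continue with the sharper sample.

Attachment strong enough to immobilize a receptor can also hinder its response.

**Which support should she choose?** She should use the KCl-treated mica. Polylysine may restrain subunits or bind ATP, so changes can demand more ligand and take minutes.

**How can she obtain detail from moving particles?** She should record a baseline, photolyze 200 µM caged ATP while scanning, and locate, align and average about ten particles per time point.

**How can she verify her choice?** The evidence is narrow, so she should test both supports using equal pH and identical ATP release.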